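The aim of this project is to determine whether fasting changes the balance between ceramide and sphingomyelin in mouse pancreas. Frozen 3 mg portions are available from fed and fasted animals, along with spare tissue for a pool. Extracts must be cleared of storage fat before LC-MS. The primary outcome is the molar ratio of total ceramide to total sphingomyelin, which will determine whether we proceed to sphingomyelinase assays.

Cleanup can distort this ratio. In a 2:1 hexane/methanol partition, sphingomyelin stays in methanol, whereas ceramide signal drops by roughly a quarter with 2% water and by more than half with 5%, relative to anhydrous solvent. Customary 95% methanol would therefore depress the uncorrected ratio, and uneven water content could mimic a fasting effect.

We will add deuterated ceramide and sphingomyelin before extraction and quantify each class against its own standard. Each dried extract will be partitioned once between 2 mL of hexane and 1 mL of methanol containing 2% water, which removes most storage fat. Both groups will share one accurately prepared solvent batch, and the lower layer will be analyzed.

Because published recoveries may not transfer, we will first test the pool in triplicate at 0%, 2% and 5% water. For each class, we will calculate f = M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. We will adopt the least water giving adequate triglyceride removal. Ratios will be compared only after confirming that the standards track endogenous lipids, including shorter ceramides.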